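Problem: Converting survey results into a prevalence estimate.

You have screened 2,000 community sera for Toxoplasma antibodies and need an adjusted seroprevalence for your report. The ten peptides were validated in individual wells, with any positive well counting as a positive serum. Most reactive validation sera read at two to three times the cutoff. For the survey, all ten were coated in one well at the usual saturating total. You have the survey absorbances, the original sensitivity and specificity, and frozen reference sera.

The validation figures describe separate wells, while the survey used a shared well of moderately reactive peptides. Correcting with those figures will probably underestimate prevalence.

Cause: A serum typically reads lower on a mixture than on its best peptide, even with excess antigen. The likely reason is that identical peptides are less often adjacent, so antibodies bind with one arm and wash off. Strong peptides tolerate this fairly well, but moderate ones may forfeit twenty points of sensitivity or more. Experience varies among laboratories, so establish the loss on your own plates.

Remedy:

1. Retest positive and negative reference sera on the survey mixture and each peptide, using the survey's conjugate and substrate. Choose representative positives, including weak and single-peptide reactors.
2. Subtract each serum's no-peptide reading. Derive a cutoff for the mixture from the negatives, since the old one may be too low.
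3. Divide each positive's mixed signal by its highest individual signal to obtain retention, and summarize weak reactors separately. Sera whose best signal is below the new cutoff divided by typical retention are liable to be missed.
4. Measure the mixture's sensitivity and specificity on independent reference sera, alongside separate wells and the best single peptide. Your estimate depends most on this step.
5. Reclassify the survey with the same background correction and new cutoff. Calculate prevalence = (positive fraction + specificity − 1)/(sensitivity + specificity − 1), using the mixture's values and carrying their uncertainty into the interval. Assuming a sensitivity of 0.9 when it is really 0.7 would understate prevalence by nearly a quarter.

If sensitivity is unacceptable, repeat the survey in separate wells or find stronger epitopes. Build any replacement from strong, frequently recognized peptides in equal shares, add others only for a net gain in positives at matched specificity, and validate it afresh.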